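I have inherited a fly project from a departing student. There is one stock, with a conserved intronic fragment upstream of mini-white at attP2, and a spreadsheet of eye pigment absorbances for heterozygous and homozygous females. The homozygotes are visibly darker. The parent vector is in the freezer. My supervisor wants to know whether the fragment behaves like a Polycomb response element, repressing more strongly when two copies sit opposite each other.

Darker homozygotes don't settle this, because I don't know how dark they would be without the fragment. Depending on the site, mini-white by itself may double or rise as much as roughly tenfold. That range rests on little evidence, so I need my own baseline. Paler homozygotes would have been qualitative evidence of pairing-sensitive silencing, but for now I must leave it undetermined.

My first job is to put the parent vector into attP2. Then I'll collect heterozygotes and homozygotes of both lines, all females of one age, and make replicate extracts of 30 to 50 heads.

I'll calculate (test heterozygote / test homozygote) / (empty heterozygote / empty homozygote), propagating all four errors. A score clearly above 1 indicates pairing-sensitive silencing, even with darker homozygotes. I'll also show the four pigment values and the empty/test ratio for each zygosity, since either can move the score.

If it is near 1, I'll try other sites, each with its own control. If it is high, I'll cross both lines into a Polycomb mutant background, including transgene homozygotes. Only the test line should darken.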